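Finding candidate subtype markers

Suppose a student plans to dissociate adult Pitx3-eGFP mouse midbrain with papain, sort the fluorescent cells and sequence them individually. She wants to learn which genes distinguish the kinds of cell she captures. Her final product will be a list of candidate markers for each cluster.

Sorting on GFP alone suits this aim. Such a sort misleads when it is pooled as pure dopamine neurons or used to estimate abundance, since cells with little dopamine transporter can be far commoner than tissue estimates suggest, and about half of them lack dopamine markers. A marker list for each cluster requires neither pooling across types nor representative numbers, and the broad gate admits transporter-poor subtypes worth describing. The student should collect all viable green cells, cluster them and report their markers, making no claim about frequency or missing types.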